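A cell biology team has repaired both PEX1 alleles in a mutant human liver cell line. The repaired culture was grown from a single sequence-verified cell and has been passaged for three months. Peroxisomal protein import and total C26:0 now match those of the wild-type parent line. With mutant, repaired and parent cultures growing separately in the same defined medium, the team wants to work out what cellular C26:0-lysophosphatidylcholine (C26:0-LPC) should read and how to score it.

The amount of C26:0-LPC in a cell is whatever remains from before repair, plus what has since been made or imported, minus what has been removed. In an animal corrected only in the liver, this pool can stay high while total hepatic C26:0 normalizes. Its turnover is distinct, and uncorrected cells remain inside and outside the organ.

This culture, however, descends from one repaired cell, which settles each term. After n doublings, inherited lipid per cell is at most its starting amount divided by 2 to the power n, so twenty doublings leave about a millionth. No mutant neighbors exist to supply more. Any input from the medium is shared with the parent line, and all production and removal occur in cells with working peroxisomes.

The usual prediction follows: C26:0-LPC should be near the parent level. Score it as (mutant − repaired) / (mutant − parent), with a confidence interval from independent cultures, and expect about one. A high reading would justify rechecking the clone and the assay.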